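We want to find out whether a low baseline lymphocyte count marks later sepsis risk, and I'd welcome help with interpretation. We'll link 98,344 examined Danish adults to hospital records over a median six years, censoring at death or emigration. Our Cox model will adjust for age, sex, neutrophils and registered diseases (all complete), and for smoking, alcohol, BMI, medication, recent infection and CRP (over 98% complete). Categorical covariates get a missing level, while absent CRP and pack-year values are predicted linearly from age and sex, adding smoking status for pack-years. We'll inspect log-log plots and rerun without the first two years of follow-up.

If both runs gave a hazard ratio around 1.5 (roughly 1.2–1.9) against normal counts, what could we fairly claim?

Your question is whether a low count marks later risk, and the design suits that. Counts are measured before the outcome, hospital records provide follow-up without relying on participants returning, and censoring at death or emigration gives you the relative rate of sepsis among people still alive and under observation.

I did consider whether the handling of missing covariates could distort the estimate, since missing categories and simple linear predictions both leave some confounding uncontrolled. However, that applies to under 2% of participants for any given variable, while age, sex, neutrophils and registered diseases are complete. As a rough illustration, suppose adjustment for the incomplete variables moved the hazard ratio from 1.8 to 1.5. Losing 2% of that correction would shift it by less than 0.01, and even several times that would be trivial against an interval of 1.2–1.9. Producing the association would require the few incomplete records to hold a strikingly large share of the lymphopenic sepsis cases, and nothing here suggests that.

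The rerun is informative too. If the association mainly reflected illness already developing at examination, it should shrink toward 1 once the first two years are removed. An unchanged estimate would indicate that the count carries information about risk years ahead. Roughly parallel log-log curves would support summarizing this with one hazard ratio.

You could fairly claim that, in this Danish adult population, a low baseline lymphocyte count is associated with about a 50% higher rate of subsequent hospital-recorded sepsis than a normal count, with the data compatible with roughly 20% to 90% higher. The association is independent of the measured risk factors and persists beyond the first two years. That supports lymphopenia as a marker of moderately increased long-term sepsis risk.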